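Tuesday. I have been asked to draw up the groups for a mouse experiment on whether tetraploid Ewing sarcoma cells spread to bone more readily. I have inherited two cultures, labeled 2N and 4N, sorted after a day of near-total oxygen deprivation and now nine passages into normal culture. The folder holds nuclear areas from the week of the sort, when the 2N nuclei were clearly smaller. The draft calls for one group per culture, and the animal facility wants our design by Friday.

A quick two-group design could have me reporting on diploid versus tetraploid cells when both cultures now have enlarged nuclei. Those measurements are nine passages old. Diploids that survive severe hypoxia can look normal at first and later come to resemble their tetraploid siblings, while diploids that were never deprived keep their size.

Above all, then, I need unexposed diploids at the same passage. I will add unexposed tetraploids so that I can separate exposure from ploidy.

Before injection, I will remeasure all four, compute log2(area / unexposed diploid median), and compare with early images to see who moved and whether my reference held. The drift is only thinly documented, and area does not establish karyotype, so I also want chromosome counts and the original purity records. Tetraploid contamination could look the same.

If the 2N culture has shifted, I will repeat the exposure and sort, then use verified diploids early, with the other groups matched. Every group gets its exposure and passage recorded, because metastatic ability may itself fade with prolonged culture.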